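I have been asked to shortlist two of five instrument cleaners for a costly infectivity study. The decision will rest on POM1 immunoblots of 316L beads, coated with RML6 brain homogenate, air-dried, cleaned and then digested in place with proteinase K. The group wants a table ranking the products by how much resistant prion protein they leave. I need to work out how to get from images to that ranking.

Ordinarily I would measure the core running 6–8 kDa below undigested protein and reject unshifted lanes as underdigested, but that could put a poor cleaner first. Resistant protein on these beads stays at the undigested positions, only fainter, and beads coated this way transmit disease to mice. A box drawn around the expected core could miss much of it.

So each cleaner needs its own uninfected beads, handled identically from drying onward. I also want uncleaned beads of both kinds and both undried homogenates, all with and without enzyme. A run enters my table only if uninfected beads lose their signal and free infected homogenate shifts. Otherwise I adjust the digestion and rerun it. Uncleaned infected beads must show signal too, or I need to check coating and recovery.

Then I will measure all surviving prion protein bands on unsaturated images, relative to digested, uncleaned infected beads. Blank lanes tie as undetected, with infectivity still an open question. I will shortlist the two products leaving the least total signal, regardless of band position.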